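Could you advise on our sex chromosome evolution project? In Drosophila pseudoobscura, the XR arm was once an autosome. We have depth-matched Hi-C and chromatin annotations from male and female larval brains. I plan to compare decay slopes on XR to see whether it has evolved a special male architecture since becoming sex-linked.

Comparing slopes at matched depth leaves a confounder, because XR pairs with a homolog only in females. Losing that partner may make it more flexible and flatten its decay without any evolved change. Build that null expectation first. Simulate XR copies tethered together, then rerun them apart and untethered with identical chromatin states, allowing refolding. Phased female reads cannot substitute for this. Compare simulated and observed log-log slope shifts over roughly 50–375 kb, and investigate any excess. Only one model supports this prediction, so check that inactive chromatin shifts too.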